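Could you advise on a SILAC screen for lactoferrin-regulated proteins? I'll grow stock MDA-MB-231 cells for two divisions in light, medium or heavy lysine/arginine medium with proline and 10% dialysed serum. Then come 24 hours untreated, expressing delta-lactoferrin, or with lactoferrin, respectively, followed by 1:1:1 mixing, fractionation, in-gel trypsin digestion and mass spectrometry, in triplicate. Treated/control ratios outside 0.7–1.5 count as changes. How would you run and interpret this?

SILAC ratios report abundance only if each population's protein stays in its own channel. Stock cells begin entirely light, and after two divisions up to a quarter of their protein is still the original material. On mixing, that unlabelled protein from both treated cultures is counted as control.

For a stable, unchanged protein, the medium and heavy channels each receive 0.75 units, while light receives 1 + 0.25 + 0.25, or 1.5. Both ratios are therefore 0.5, well below the cutoff. Turnover and another 24 hours in labelled medium help, but a rough incorporation of 85–90% still gives only 0.65–0.75. Long-lived proteins would appear repressed by both treatments, and real increases would be blunted. Median normalisation removes the average shift but leaves the differences caused by each protein's turnover.

The labelled arginine can also be converted to proline, draining signal from the labelled peaks, but the added proline should make this minor. A further consideration is delivery of delta-lactoferrin, since a transfection reagent or inducer can alter protein levels by itself. An untreated control cannot separate those effects, so a matched mock treatment is needed.

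As written, the screen would probably yield many false decreases shared by both treatments. The cells should instead be labelled for at least five or six doublings, with incorporation above about 97% confirmed in unmixed medium and heavy samples before treatment. Treatment should continue in the same labelled media, with label assignments rotated across the three replicates. After mixing equal protein amounts, fractionation and digestion, the log ratios should be median-centred. The 0.7–1.5 limits can then select candidates supported by at least two peptides, whose changes follow the treatment through the label rotation and are absent from the mock.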